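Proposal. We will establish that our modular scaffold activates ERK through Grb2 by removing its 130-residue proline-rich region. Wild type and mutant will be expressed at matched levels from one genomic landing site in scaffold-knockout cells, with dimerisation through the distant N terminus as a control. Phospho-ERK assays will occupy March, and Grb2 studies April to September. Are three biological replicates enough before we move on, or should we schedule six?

Review. Variation in expression would ordinarily argue for six, but the shared landing site and matched levels deal with that.

My concern is that six months of work depend on one coarse cut. Taking a long piece out of a chain can put an adjoining element out of action or send the whole molecule to the wrong place, and either effect will repeat faithfully. Should the ERK-activating element sit beside the proline-rich region, your mutant could be abundant, dimerise and fail in all six replicates. You would then spend the summer on Grb2 with no good reason to think it involved.

Start with three replicates, and give the spare time to mapping. Cover the 130 residues and both flanks with contiguous deletions of 10 to 25 residues. In parallel, truncate the same isoform from both ends to learn whether a fragment lacking the region still signals. Within each experiment, calculate retained activity as (mutant − empty vector)/(wild type − empty vector), using replicate scatter to distinguish partial activity from none.

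Reserve a second cloning round for same-length unrelated replacements of any small segment that proves necessary. One that tolerates replacement probably provides spacing. Book the Grb2 studies once those are done, the required segment falls within the smallest active fragment, and its position agrees with a Grb2-binding site.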